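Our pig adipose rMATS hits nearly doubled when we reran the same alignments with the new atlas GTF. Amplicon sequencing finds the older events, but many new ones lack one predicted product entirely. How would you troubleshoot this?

I'd suspect the atlas is supplying isoforms that your adipose doesn't make. rMATS can define events from annotation without reads on every junction, and it sums the two inclusion junctions. An alternative first or last exon can therefore score as a significant cassette, although the included amplicon doesn't exist. A stricter P cutoff won't clear all of these, because the test only asks whether counts change.

Start by viewing ten failed and a few validated events as sashimi plots, noting which product is missing. If inclusion is missing and only one side has junction reads, check for an alternative start or end, using an exon-internal primer against each flank, then RACE. If skipping is missing and has barely any reads, the exon is probably near constitutive. If all junctions are well supported, suspect the assay, because PCR and size selection can lose long products and mapping to predicted amplicons can hide unexpected ones.

Next, rerun with --individual-counts in a recent rMATS, or use STAR's junction tables. Require about ten reads on each junction in the group favouring that form, FDR below 0.05 and a PSI difference of at least 0.1. Match events between runs by coordinates, since IDs change and the two forms can swap labels, and collapse overlapping ones, which also inflate the total. Compare the fraction of significant calls with an unsupported form under each GTF. Keep the new events that pass, since a broader annotation also finds real ones.

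If the surviving new events still fail, prune the atlas to transcripts with all junctions supported in adipose, or keep the old GTF for your main analysis. Prune gently, pooling conditions, or you'll lose real switches. Long reads on a few samples would settle important loci.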